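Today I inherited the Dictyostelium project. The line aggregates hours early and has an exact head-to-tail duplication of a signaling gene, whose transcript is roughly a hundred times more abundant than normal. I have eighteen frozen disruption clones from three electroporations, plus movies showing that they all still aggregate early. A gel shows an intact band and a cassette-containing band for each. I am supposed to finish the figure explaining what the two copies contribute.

My first impulse is to write that either copy is enough. But that gel would look the same whichever copy was hit. I can't assume a nine-to-nine split, since identical repeats can give thoroughly lopsided recovery. I only know of that in bacteria, so I'll check it here. The transcript also bothers me, because doubling a gene should give about twofold. Could something at the junction be driving the rear copy?

I'll genotype all eighteen first. I need one reverse primer past the insertion site, a forward primer ahead of the duplication, and another straddling the junction. Those two reactions will place each cassette and show whether the duplication survived. Only three clones are certainly independent, so I'll bring that to about twelve.

With both knockouts, I can simply compare timing. With only front-copy hits, I've learned nothing about needing the rear one. Then I'll try a junction-anchored arm and build three reporters, with no promoter, the native promoter, and junction plus promoter, watching for slowed growth. Even a bright junction reporter earns only "implicated" in my legend until I disrupt that copy.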